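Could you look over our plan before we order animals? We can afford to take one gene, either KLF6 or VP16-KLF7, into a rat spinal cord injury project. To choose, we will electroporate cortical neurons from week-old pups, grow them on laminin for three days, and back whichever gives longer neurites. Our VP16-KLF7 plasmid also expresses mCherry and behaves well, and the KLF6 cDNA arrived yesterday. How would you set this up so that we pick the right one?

The customary move is to put both genes ahead of 2A-mCherry, but that apparently fair contest can handicap KLF6. It may keep only around a third of its effect in that format, while VP16-KLF7 remains effective, so your vector could choose the winner.

Instead, clone each into the same CMV backbone with a stop codon and no linked reporter. Leave KLF6 wildtype, and make an EBFP control. Electroporate four parts of each with one part EGFP plasmid, matching total DNA. Cells receiving only EGFP should cost you under a tenth of the effect, but verify co-expression by immunostaining and adjust the proportions if needed.

Your age and timing are suitable. Measure βIII-tubulin-stained neurites on 200 or more green neurons per group, and base your decision on culture means from at least three litters.

If the animal work requires a built-in label, add that construct to these cultures. The 2A drawback is not widely replicated, and I can't vouch for IRES or reporter-first alternatives. Calculate (linked − control)/(untagged − control) from mean lengths, and take the construct into rats only if it comes out near one.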